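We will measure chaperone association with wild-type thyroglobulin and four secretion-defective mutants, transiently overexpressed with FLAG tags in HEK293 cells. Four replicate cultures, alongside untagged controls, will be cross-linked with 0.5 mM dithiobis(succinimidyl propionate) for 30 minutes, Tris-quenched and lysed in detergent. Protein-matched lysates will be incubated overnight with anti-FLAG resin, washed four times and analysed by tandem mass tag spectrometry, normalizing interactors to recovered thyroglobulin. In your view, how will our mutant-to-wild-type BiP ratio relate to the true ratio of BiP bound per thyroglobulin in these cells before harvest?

I first wonder whether the cross-linker runs out. A millilitre at 0.5 mM supplies 1 µmol of reactive ester, against roughly 0.5 µmol of lysine per milligram of cell protein. With hydrolysis competing, capture will be partial. However, both forms meet the same bulk protein and have nearly identical lysines, so the captured fraction should largely cancel. That includes losses of unlinked BiP overnight. Likewise, saturating the resin or modifying FLAG lysines would mainly reduce bait recovery, which the normalization handles.

Next I compare clocks. BiP exchanges over seconds to minutes, so 30 minutes of cross-linking could trap successive visitors, while wild-type thyroglobulin might continue maturing. But folding and export take roughly an hour or more, and cross-linking starts arresting the machinery within minutes. Erasing a real difference would require wild type to accumulate BiP up to the mutant level. With partial capture and many potential sites on a 330 kDa chain, that seems unlikely.

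Finally, I consider background from resin binding and co-isolated peptides. If the true signals are 3 and 1, adding 0.2 to each gives about 2.7. Even flattening that to 2 requires background equal to the whole wild-type signal. BiP should be among the most abundant specific partners, and the untagged channels will reveal much of that background.

I expect your ratio to approximate the true ratio of BiP per intracellular thyroglobulin, probably with modest compression toward one. Increased binding by the mutants should read as an increase of broadly the right size, although absolute occupancy will not be measured.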